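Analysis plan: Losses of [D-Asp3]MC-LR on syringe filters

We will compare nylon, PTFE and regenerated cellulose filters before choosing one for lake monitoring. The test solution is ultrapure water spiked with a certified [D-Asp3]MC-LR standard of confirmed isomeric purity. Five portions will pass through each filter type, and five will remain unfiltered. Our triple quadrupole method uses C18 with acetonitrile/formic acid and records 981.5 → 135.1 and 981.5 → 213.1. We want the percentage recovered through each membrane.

**Choice of transitions.** These fragments can overstate [D-Asp3]MC-LR when it is a minor component of a sample rich in MC-LR. Such material may contain isomers lacking an Adda backbone methyl, which coelute and give both ions, so retention and ratio checks still pass. Quantifying on 539.3 and qualifying on 375.2 is then appropriate. Here, the only microcystin entering the water is an isomerically pure standard, and filtration will not create those isomers. We will use the existing transitions and benefit from their stronger signals.

**Procedure.**

1. Prepare all portions from one solution, and keep volume, contact time and glassware the same. Use a fresh filter for each filtered portion.
2. Pass unspiked water through each membrane type to check for background peaks. Spike part of each blank filtrate afterward to check whether leached material changes the response.
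3. Bring samples and calibrants to the same methanol content after filtration, using glass vials to limit further adsorption.
4. Run at least six calibration levels, extending from well below the expected filtrate concentrations to above the unfiltered concentration.
5. Inject samples in random order, with a blank and a check standard after every ten injections.
6. Quantify on 135.1. Require retention time and the 213.1/135.1 ratio to fall within the laboratory's established tolerances.
7. Calculate each recovery as 100 × filtered concentration ÷ mean unfiltered concentration. Where a filtrate falls below the quantitation limit, report an upper bound.

**Reporting.** We will give the mean recovery for each membrane, with a confidence interval that includes uncertainty in the unfiltered controls. Concentrations will be reported as [D-Asp3]MC-LR. We will choose the membrane with the highest consistent recovery, provided that its blanks are clean and its filtrate does not alter the response.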